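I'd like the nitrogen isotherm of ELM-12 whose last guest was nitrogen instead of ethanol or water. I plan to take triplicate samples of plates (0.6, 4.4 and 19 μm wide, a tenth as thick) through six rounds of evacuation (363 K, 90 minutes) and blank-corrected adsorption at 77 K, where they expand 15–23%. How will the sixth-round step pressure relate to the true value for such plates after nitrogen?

The first evacuation removes the original solvent, and the first isotherm fills and opens the framework with nitrogen. From the second round onward, nitrogen is therefore the last guest, and by the sixth you have had several rounds to clear any lingering solvent influence.

Could that much swelling break the plates, leaving you measuring a smaller size? Fracture needs stress from constrained or uneven expansion, and is most likely in large, thick crystals. Yours are loose plates only about 0.06, 0.44 and 1.9 μm thick. They expand mainly by separating weakly bound layers, so they can thicken freely with little stretching of the coordinated sheets. Temperature gradients across such thin particles are negligible, and 363 K is a mild activation temperature. A few chipped edges would hardly move a step set by most of the sample's mass, especially compared with your fourfold to sevenfold spacing between sizes.

The sixth-round step pressure should match the true value for plates of each size after nitrogen, within the scatter of your triplicates.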